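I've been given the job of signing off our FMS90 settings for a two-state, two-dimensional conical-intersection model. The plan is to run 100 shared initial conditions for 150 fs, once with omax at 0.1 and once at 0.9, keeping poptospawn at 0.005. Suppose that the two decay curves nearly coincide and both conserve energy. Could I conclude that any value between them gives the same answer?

Testing only the endpoints assumes that the response runs one way between them. But this setting is a lower bound in one place and an upper bound in another. With that arrangement, each extreme shuts a different gate, and both can push the result in the same direction. Two wrong answers may then agree, with better ones lying between them.

At 0.1, I'd lose children for looking too much like functions already present. At 0.9, I'd lose them for looking too little like their parents. Either loss can hold back population transfer, so matching curves might both be too slow. I would be certifying an inflated lifetime as independent of the setting. Energy conservation is no help, since an incomplete basis can conserve energy well.

So the agreement wouldn't justify signing off. FMS90 uses omax as the minimum parent-child overlap at the spawning point and as the maximum overlap with the existing basis after back-propagation, and I need a value that leaves room to pass both. I'll run those 100 initial conditions at 0.4, 0.5 and 0.6 and compare accepted spawns as well as populations. If these runs agree and decay faster, I'll treat both extremes as probable artifacts. The setting I approve will come from 0.4 to 0.6.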